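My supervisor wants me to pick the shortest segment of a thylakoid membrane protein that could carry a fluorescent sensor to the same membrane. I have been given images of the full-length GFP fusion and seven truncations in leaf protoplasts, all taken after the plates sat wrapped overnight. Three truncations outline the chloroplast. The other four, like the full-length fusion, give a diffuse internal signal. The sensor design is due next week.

A quick verdict would reject every segment, possibly including the one I need. Even the full-length protein missed the thylakoids, and wrapped plates could explain that: darkness permits import but can stall the next step.

These images still help me sort envelope retention from release into the stroma. Release does not guarantee thylakoid delivery, however, so I cannot simply choose the shortest diffuse construct either.

I will retest those four beside the full-length fusion. Each transfection will be split in W5 for 12 hours at 22 °C, half under growth lights and half wrapped, timed to the donor plants' day. I will co-transfect an inner envelope marker and run a soluble stromal control both ways. Then I will correlate each fusion with chlorophyll and the envelope marker in around 16 cells per condition.

My choice will be the shortest segment approaching 0.7 with chlorophyll in light, provided the stromal control stays separate. Light dependence has little evidence beyond one protein, so the finished sensor needs the same check. Overlap will establish association only, and insertion would need biochemical tests.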